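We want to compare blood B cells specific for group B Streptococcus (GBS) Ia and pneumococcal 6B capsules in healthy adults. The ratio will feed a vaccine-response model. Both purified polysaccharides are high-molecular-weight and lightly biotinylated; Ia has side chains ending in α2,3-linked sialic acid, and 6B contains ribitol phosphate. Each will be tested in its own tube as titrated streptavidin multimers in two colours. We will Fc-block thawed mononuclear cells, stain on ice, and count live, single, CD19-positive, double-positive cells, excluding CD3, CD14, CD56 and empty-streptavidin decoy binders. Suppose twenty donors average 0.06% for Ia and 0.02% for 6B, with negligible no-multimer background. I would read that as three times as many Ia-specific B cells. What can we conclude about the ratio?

Let's start with what a multimer has to do to get a cell counted. It has to stick to a live CD19-positive cell, in both colours, without the decoy sticking too. That deals well with cells recognizing streptavidin or a fluorophore, and the dump channel and singlet gate remove most monocytes and doublets. Light biotinylation should spare most epitopes, titration limits differences in staining, and ice limits internalization.

But what can the polysaccharide stick to? We want it to be the B-cell receptor, yet any receptor for the sugar would bind both colours and ignore empty streptavidin. Fc block wouldn't stop that, and the no-multimer tube couldn't reveal it.

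That matters for Ia, because its terminal sialic acid mimics our own glycans, and B cells carry sialic-acid-binding Siglecs. CD22 strongly prefers the α2,6 linkage, so it is a poor candidate, but Siglec-10 can accept α2,3, and other family members occur on subsets. Each contact is weak, but a long, repetitive polymer assembled into multimers can make a great many of them. The 6B capsule has no sialic acid, so whatever background its ribitol phosphate brings, we can't expect the two to cancel.

Wouldn't lectin binding light up far more than 0.06% of cells? It might, but Siglecs are largely masked by the cell's own sialic acids, and a small subset with high expression or less masking could be all that crosses the gate. The whole difference is just four cells in ten thousand. Twenty donors would make that bias reproducible without exposing it.

Could we separate the two routes? Unlabelled Ia would compete at both kinds of receptor. Removing the sialic acid would also alter the epitope that real Ia antibodies recognize, so lost staining would be ambiguous. We need to test the immunoglobulin apart from the cell.

So I'd conclude that there are about three times as many Ia-binding B cells under these conditions, while the ratio of antigen-specific cells remains unknown and may well be lower. Before it enters the model, sort single cells from both gates in several donors, express their antibodies, and correct each frequency by the fraction that binds its capsule, using a multivalent format so that weak but real binders count.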